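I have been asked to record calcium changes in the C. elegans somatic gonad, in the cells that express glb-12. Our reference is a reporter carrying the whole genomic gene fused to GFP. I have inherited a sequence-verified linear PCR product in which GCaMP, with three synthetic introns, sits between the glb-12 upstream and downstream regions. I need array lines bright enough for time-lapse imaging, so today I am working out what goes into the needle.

A pattern seen with a whole-gene reporter can depend on any part of that gene, including its introns. For glb-12, the flanks drive somatic gonad expression only when native introns are present, and my cassette has none. Its synthetic introns help general expression but will not substitute. If I inject it with just a marker, I could get good transmitting lines with nothing to record.

I do not need to reclone, because the introns work as separate fragments. Presumably the injected DNA joins into one array and brings intronic enhancers near the promoter.

First, I will amplify three short products from genomic DNA, covering intron 1, introns 2 and 3 together, and intron 4, and purify them. The responsible intron is unknown, so all three go in.

Next, I will mix the sensor cassette at 50 ng/µL, each fragment at 2–6 ng/µL, and myo-2p::mCherry at 2.5 ng/µL. If I add carrier, the fragments count toward total DNA. I will also inject a mix without fragments.

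Then I will image at least ten animals from several lines, alongside the genomic reporter and the lines lacking fragments. I must score the somatic gonad itself, since a red pharynx only tells me that an array is present. The benefit has not been quantified, so this is how I will learn whether the signal is sufficient. Arrays are mosaic, and I will record only from animals with clear gonadal expression.

Any later construct with these flanks and no native introns gets the fragments too. The fix is known from linear products, so if we switch to a plasmid and expression is poor, I will return to a linear cassette or build the introns in. For a single-copy version, they must go inside the insert.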